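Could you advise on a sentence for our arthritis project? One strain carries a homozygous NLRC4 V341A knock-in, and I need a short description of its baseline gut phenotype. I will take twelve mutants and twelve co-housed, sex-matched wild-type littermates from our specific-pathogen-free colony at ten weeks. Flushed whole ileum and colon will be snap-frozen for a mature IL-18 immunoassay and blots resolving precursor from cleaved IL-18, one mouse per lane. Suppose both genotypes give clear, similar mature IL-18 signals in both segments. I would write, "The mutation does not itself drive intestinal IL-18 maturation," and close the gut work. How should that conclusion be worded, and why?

Comparing a mutant with its littermates reveals an activating allele best when the wild-type pathway is quiet and the product stays where we measure it. Then any extra cleavage stands out. Here we are supposing that wild-type gut already contains clear mature IL-18, so something is driving processing without the mutation, and we need to ask whether it could hide the mutation's contribution.

The technical explanations look weak. An immunoassay might cross-react with precursor, but our blots separate the forms. Twelve individual mice per genotype should expose a large difference, and sex matching and co-housed littermates deal with most background and cage effects. Whole tissue could dilute a local change, although epithelium is a major source of intestinal IL-18, so a broad epithelial effect should survive homogenization.

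Co-housing, however, only equalizes microbial stimulation. Our specific-pathogen-free animals still carry a full microbiota, which promotes IL-18 expression and processing, including through inflammasomes other than NLRC4. If that input already sets the tissue pool, V341A could cause cleavage on its own and yet add little that we can see. An inactive allele and a masked one would give us the same blot. The word "itself" claims to distinguish them, which would take a comparison without microbes, in germ-free animals.

We also measure only what remains in the tissue. Mature IL-18 is released, and activated epithelial cells can be expelled into the lumen that we flush. Similar stores therefore need not mean similar production. Neither limitation spoils a baseline description, which is all the arthritis project needs.

Let's write, "At ten weeks under specific-pathogen-free conditions, mature IL-18 levels in whole ileum and colon were similar in homozygous NLRC4 V341A mice and co-housed wild-type littermates." We can confidently close the gut work on that description. Masking by microbially driven processing is an unproven but real risk, so we should drop the claim about what the mutation itself does.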